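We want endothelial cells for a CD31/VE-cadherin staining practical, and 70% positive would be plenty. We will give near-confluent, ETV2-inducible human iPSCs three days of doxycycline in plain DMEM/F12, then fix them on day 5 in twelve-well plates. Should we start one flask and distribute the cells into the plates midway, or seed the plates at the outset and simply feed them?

Best answer: Seeding once and using one medium is an arrangement I always check, because a factor can look feeble when it has merely been given conditions that don't suit it. Undisturbed in LaSR basal, SOX17 can produce under 5% VE-cadherin-positive cells, about a tenth of what replating allows, and ETV2 can stall near 30% conversion.

That trouble requires a poor match between factor and conditions, and yours is a known good one. ETV2 in plain DMEM/F12 can convert over 90% of cells in a three-day induction without any passage, and it works well near confluence. That is comfortably above what your class needs, so a transfer would just be extra work.

Take the second route. Seed straight into the twelve-well plates, induce as planned, and fix the cells where they grew, either on day 3 or, if a trial well stays healthy and positive for two more days in endothelial medium, on day 5.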